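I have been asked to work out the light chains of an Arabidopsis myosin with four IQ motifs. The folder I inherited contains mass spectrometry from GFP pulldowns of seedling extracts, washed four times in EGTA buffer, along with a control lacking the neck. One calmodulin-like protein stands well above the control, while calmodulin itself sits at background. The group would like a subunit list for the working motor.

What survives four washes is whatever dissociates slowly. My hit is therefore probably the tightest binder, but it might occupy only one motif. Calmodulin could fill the other three in the working motor, even in EGTA, and still have washed away. That pattern is established for very few myosins, so I need to test ours.

I will repeat the pulldown in 1 mM EGTA and 1 mM calcium side by side, each with the neckless control, and keep hits from either. Whatever appears, I will coexpress the heavy chain with both my hit and calmodulin, then purify with free calmodulin present.

The deciding experiment is to titrate each chain into gliding assays in EGTA, alone and together, taking calmodulin from 0 to 10 µM. Faster movement with calmodulin would suggest vacant sites. If extra calmodulin-like protein erodes that gain, it probably competes for those sites, so I will supply it only by coexpression and keep calmodulin saturating. Copy numbers must wait for a chain ratio and the complex's mass.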